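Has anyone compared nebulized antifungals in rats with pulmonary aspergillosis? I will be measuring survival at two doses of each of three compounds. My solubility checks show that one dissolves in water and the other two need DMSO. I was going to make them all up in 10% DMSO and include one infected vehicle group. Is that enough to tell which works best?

Keep the soluble antifungal in water, and give water and DMSO their own concurrent infected shams. Also give that compound in DMSO as a bridge, ideally at both doses and certainly at the higher. A shared solvent need not cancel out, since DMSO appears capable of erasing most high-dose benefit from inhaled silver antibacterials. Whether antifungals in rats behave similarly is uncertain, so check by comparing the compound's advantage over its matching sham between vehicles, with confidence intervals. Unless you can exclude a meaningful difference, rank compounds only within a vehicle.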